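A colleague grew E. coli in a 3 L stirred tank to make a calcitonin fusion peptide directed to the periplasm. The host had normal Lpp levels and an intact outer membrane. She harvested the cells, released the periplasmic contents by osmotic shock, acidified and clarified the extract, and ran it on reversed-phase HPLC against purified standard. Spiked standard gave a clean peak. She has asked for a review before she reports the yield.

Her approach is appropriate, and she can calculate the yield from the chromatograms.

Acid treatment followed by HPLC becomes unreliable when the sample is supernatant from a stirred-tank culture strongly depleted of Lpp. Those cells shed outer membrane vesicles, which probably keep the peptide enclosed during acidification. Nearly all the product can then go undetected while a spike of free standard looks normal. Such samples call for heating whole supernatant in SDS and quantifying it on a Tricine gel.

Her host has normal Lpp, however, so nothing is driving that heavy shedding. The peptide stayed in the cells until she released it as a soluble extract. Using a stirred tank does not create the problem by itself, and there is no reason to replace her assay with less precise densitometry.

She should confirm that the peaks lie within the calibration range, convert areas to concentrations and correct for the acid added. Multiplying by the extract volume and dividing by the volume of broth harvested gives the result, which she should report as extracted peptide per liter of broth.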